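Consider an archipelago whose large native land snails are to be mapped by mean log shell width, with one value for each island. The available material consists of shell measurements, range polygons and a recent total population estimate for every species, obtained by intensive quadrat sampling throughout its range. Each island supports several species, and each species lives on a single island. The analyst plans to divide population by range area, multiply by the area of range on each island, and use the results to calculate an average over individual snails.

Every species' range lies wholly within one mapping unit. Multiplying its average density by its range area on that island therefore returns its surveyed population, which is exactly the local abundance required. The planned calculation is sound.

Population divided by range area causes trouble when a range spans many units and the animals are spread unevenly among them. The calculation then assigns individuals to places where they do not live. Equal species weights often do better in those circumstances, particularly when local abundance is nearly unrelated to the trait. Here, no snail can be assigned to the wrong island, and patchiness within an island has no effect on its overall mean.

For each island, calculate ΣNt/ΣN, where N is a species' population and t is its mean log shell width. Carry the sampling uncertainty through by recalculating with plausible values of N. Weighting species equally would discard good information and give a rare snail the same influence as an abundant one. The choice would need revisiting only if the map were subdivided within islands.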